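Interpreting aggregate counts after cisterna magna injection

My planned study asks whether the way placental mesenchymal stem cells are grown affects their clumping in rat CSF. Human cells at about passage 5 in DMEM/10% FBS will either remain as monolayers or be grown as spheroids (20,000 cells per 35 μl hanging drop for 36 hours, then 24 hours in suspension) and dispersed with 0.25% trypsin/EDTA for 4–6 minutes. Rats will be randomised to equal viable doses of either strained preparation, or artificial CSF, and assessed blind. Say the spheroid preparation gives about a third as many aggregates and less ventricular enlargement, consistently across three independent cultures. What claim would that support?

My first thought is that the cells differ in how they are harvested as well as how they are grown. Trypsin can cleave adhesion proteins, so could digestion alone explain less clumping? It would have to strip the spheroid cells considerably more than the comparison cells. Monolayers also need detaching, normally with a similar few minutes of trypsin, and cells inside a spheroid are, if anything, less exposed. Provided the monolayers get that usual harvest, I don't think this explains a threefold difference. Straining both preparations and matching viable doses also makes unequal starting clumps or cell numbers unlikely explanations.

Next I wonder whether fewer aggregates could simply mean fewer surviving cells. Dispersed spheroid cells might pass a viability test and then die, or disperse beyond the sampled regions. For death to account for the result, there would have to be a large, rapid, selective loss in all three cultures, and about 60 hours of spheroid culture followed by brief digestion gives me little reason to expect that. Wider dispersal as single cells would itself be consistent with less clumping. Human-specific staining would matter if I wanted to claim equal persistence too.

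Spheroid-grown cells are also usually smaller, which could make their clusters fall below a diameter cutoff. I'd define aggregates by number of nuclei, but the reduced ventricular enlargement is separate evidence that the difference goes beyond counting. Smaller cells obstructing less would be a real consequence of the culture method.

I would take the result as supporting the intended claim: at equal viable doses, placental mesenchymal stem cells prepared by this spheroid protocol form fewer aggregates in rat CSF spaces and cause less ventricular enlargement than monolayer cells. That is consistent with less obstruction of CSF flow, though it wouldn't establish that mechanism, identify the responsible cell property or show better therapeutic efficacy.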